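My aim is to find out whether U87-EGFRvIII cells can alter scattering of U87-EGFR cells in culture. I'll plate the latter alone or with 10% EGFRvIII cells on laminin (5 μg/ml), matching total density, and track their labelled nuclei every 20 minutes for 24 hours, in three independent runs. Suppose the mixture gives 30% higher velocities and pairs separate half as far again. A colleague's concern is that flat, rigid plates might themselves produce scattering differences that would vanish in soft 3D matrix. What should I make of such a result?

The comparison is between the same labelled U87-EGFR cells with and without a minority of EGFRvIII neighbours. Laminin coating, total density and imaging are matched, so the variable is who those neighbours are. Because the tracked nuclei belong to the EGFR cells, the higher velocity reflects a change in their own behaviour, and cannot come from averaging in faster EGFRvIII cells.

Could the rigid, flat surface produce the difference? Stiffness and geometry certainly affect adhesion and speed in glioma cells, but both groups sit on the same surface. Whatever it does to baseline movement, it does in both, and it cannot open a gap between them unless the EGFRvIII cells are contributing something. The surface might allow a response that would be weaker or absent in soft matrix, but that would still be a real response to EGFRvIII cells. The colleague's point would bear on a claim about invasion through brain tissue. The aim here is to learn whether one population can alter the other's scattering in culture, and a 3D experiment isn't needed to answer that.

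The measurements suit the question. At rough speeds of tens of micrometres per hour, cells move about a nuclear diameter or less between 20-minute frames, so tracks should be reliable at scattering densities. The two readouts also support each other: velocity shows that the cells move faster, and pair separation shows that the extra movement carries them apart. The effect should be summarised per run, with the three runs as the replicates.

If the difference holds across those runs, the conclusion is that U87-EGFRvIII cells do alter the scattering of U87-EGFR cells. At just 10% of the population, they make the EGFR cells move about 30% faster and separate about 50% farther on laminin over 24 hours.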